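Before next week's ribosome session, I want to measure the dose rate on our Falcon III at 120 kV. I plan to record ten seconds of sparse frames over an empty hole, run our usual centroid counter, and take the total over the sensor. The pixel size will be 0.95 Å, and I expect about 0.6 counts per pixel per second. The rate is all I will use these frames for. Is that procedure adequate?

Yes, it is. Centroid counting becomes a concern at 120 kV when the counts form images for a high-resolution map. Events covering five or more pixels then lose fine detail, and it pays to share each one evenly across its footprint. You are only adding up events, however, and each contributes exactly one count whether it sits at a point or is divided among several pixels. Recounting would return the same total.

Set the illumination you intend to use, and keep the frames sparse so that neighbouring electrons are seldom merged. Count with your normal gain reference and threshold. Divide the total by the number of pixels and by ten seconds to obtain counts per pixel per second. Then divide by the pixel area at the specimen, 0.9025 Å². Your anticipated 0.6 would correspond to about 0.66 counted electrons per square ångström per second.

Use your existing counter unchanged, and set the exposure time from the rate it gives.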